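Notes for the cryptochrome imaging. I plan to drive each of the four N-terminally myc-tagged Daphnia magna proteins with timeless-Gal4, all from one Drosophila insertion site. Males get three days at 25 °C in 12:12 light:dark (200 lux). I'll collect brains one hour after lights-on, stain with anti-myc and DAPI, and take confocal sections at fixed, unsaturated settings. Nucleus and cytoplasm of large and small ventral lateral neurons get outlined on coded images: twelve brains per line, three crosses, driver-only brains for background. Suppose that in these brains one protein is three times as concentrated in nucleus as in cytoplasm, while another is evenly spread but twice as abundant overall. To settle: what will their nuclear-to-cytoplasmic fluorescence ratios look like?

I'm dividing one compartment by another within the same cell, so anything that scales both equally drops out. With unsaturated detection and driver-only background subtracted, doubling abundance doubles both signals and leaves the ratio alone.

I do wonder about the hour of light, since light-sensitive cryptochromes can be degraded after lights-on. But the distributions I'm supposing are those present in these brains at collection, so any light response is already included. It would matter only if the remaining signal were close to background, which the driver-only brains will reveal.

Optical blur is my other concern, because small ventral lateral neurons have only a thin rim of cytoplasm. If roughly a tenth of each compartment's reading came from the other, a true ratio of 3 would become 2.8 divided by 1.2, or about 2.3. Erasing the difference would take almost complete mixing. With nuclei several micrometres across, submicrometre lateral resolution and DAPI marking the boundary, that is implausible in sections through the middle of the nucleus.

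I therefore expect a background-subtracted ratio of mean intensities near 3 for the nuclear-enriched protein, probably somewhat lower in the small neurons, and near 1 for the evenly spread protein. The second will be about twice as bright overall, but that will not raise its ratio.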